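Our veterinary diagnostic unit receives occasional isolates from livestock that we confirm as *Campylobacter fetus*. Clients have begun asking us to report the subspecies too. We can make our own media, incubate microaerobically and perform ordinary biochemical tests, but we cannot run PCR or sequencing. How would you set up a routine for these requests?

Build your routine around the highest glycine concentration each isolate tolerates. The customary single 1% plate can mislabel subsp. *venerealis* as *fetus*, hiding a notifiable infection, because *venerealis* may keep growing through 1.1%.

Make blood agar containing 0, 1.0, 1.1, 1.2, 1.3 and 1.5% glycine (w/v). Include the blood in your volume calculation, as the closest steps differ by just 1 g/L. Inoculate paired plates from a McFarland 1 suspension and incubate microaerobically at 36–37°C for about three days. Also test selenite reduction and H2S production in cysteine medium.

Call an isolate *fetus* only when it grows above 1.1% and both reactions are positive. Without growth above 1.1%, two positive reactions suggest *venerealis* biovar intermedius, and two negatives suggest classical *venerealis*. Repeat or refer anything else.

Support for this boundary is thin, and errors remain possible in both directions. Verify it with genotyped strains of all three types: each must grow without glycine, but only *fetus* should exceed 1.1%. Label your identifications presumptive, and send suspected *venerealis* and breeding certification cases for genetic confirmation.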